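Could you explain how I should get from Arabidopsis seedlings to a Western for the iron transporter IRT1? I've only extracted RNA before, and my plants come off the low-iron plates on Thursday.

Use roots only and extract total protein straight into SDS buffer. IRT1 is abundant after about three days without iron, so you shouldn't need a membrane prep. Check now that you have anti-IRT1 (Agrisera sells one) and its secondary.

On Thursday, cut 50 to 100 mg of roots per sample, blot dry and freeze in liquid nitrogen. Include iron-sufficient roots as a negative control. Everything can wait at -80°C.

Grind frozen, as for RNA, then add 3 µl per mg of 100 mM Tris pH 6.8, 4% SDS, 20% glycerol and protease inhibitors. Spin for 10 minutes at 16,000 g at room temperature. Measure supernatant protein by BCA before adding bromophenol blue and 50 mM DTT. Boiling can aggregate transporters, and even 37°C may be too warm for some. For this first blot, give half of each sample 30 minutes at 37°C and leave half at room temperature. Run both and adopt whichever gives the clearer band.

Run 20 µg on a 12% gel and wet transfer to methanol-wetted PVDF at 100 V for an hour, kept cold. Photograph a Ponceau stain to record loading. Block for an hour in 5% milk in TBST, then incubate overnight at 4°C with primary at the supplier's dilution. Wash three times, add HRP secondary at 1:10,000 for an hour, wash again and develop with ECL.

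Expect a band near 35 kDa, much stronger in low iron. If it's faint at both temperatures, enrich membranes from spare roots by spinning a cleared, detergent-free extract at 100,000 g for an hour.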